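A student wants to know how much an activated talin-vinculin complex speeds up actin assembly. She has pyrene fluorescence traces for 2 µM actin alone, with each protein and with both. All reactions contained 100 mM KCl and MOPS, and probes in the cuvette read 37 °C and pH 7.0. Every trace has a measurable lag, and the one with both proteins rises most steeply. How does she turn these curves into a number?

The cuvette was already at 37 °C and pH 7.0. Cellular salt levels can hide nucleation when a reaction is left cool and alkaline, but she matched all three variables, so the ordinary calculation applies.

Fluorescence follows F = F₀ + aP, where F₀ is the baseline, P is polymerized actin and a is the signal gained per unit of polymer. Hence dF/dt = a·dP/dt. With identical labeling and instrument settings, a cancels between samples. She should divide each maximum slope by that of actin alone and report the ratio as fold stimulation.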